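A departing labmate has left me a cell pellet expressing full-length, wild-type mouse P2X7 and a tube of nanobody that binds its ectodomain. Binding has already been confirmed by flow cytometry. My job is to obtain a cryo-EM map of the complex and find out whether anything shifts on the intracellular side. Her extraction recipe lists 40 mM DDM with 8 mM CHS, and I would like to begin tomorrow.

Because I need the intracellular side, I should consider whether this supplies enough cholesteryl hemisuccinate. The shortage arises with human P2X7, whose cytoplasmic density can drop out of an otherwise good map unless extraction includes roughly 17 mM CHS. This pellet contains the mouse ortholog, for which 8 mM is sufficient, so I have no reason to alter her recipe. I will make it up as written, purify the receptor, add the nanobody and look through the initial 3D classes in the normal way.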